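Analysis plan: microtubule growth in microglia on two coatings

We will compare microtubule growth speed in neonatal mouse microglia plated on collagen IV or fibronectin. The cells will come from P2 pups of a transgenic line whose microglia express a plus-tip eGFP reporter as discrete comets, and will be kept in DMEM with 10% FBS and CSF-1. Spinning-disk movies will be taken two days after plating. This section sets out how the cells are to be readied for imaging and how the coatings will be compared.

Image the cells directly on day two, using the reporter they already carry, and analyze the comets in the usual way.

Delivery becomes an issue when a reporter has to be introduced into the culture. There it is easy to assume that microglia need mRNA or a specialized capsid and a 5-7 day wait, whereas single-stranded AAV-DJ gives trackable comets in two days in neonatal mouse microglia grown with serum and CSF-1. Results with that vector differ between labs, so its users check their first run. Our cells inherit their reporter, which leaves nothing to deliver and no expression delay to plan around.

Split each preparation between the two coatings and record 300 frames at one frame per second, with identical settings throughout. Link comets into tracks and calculate growth speed as distance traveled divided by elapsed time. Take the median for each cell, then average those medians for each coating within a preparation. Report the paired difference between coatings with its 95% confidence interval, counting independent preparations as the replicates.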